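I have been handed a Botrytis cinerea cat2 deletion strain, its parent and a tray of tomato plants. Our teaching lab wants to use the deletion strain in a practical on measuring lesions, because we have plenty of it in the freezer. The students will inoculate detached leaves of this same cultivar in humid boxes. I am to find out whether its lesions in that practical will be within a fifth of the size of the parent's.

I should run the ordinary detached tomato leaf comparison, exactly as the students will.

I did hesitate, because CAT2 is a catalase. Detached tomato leaves can hide defects that mutants in reactive oxygen detoxification show on attached bean, Nicotiana benthamiana or Arabidopsis. If I were asked whether the gene matters for virulence, I would test several hosts together, fit a strain × host interaction and follow up any defect on plants with an impaired oxidative burst. But that trouble arises when a result on cut tomato leaves has to stand for infection elsewhere. Here, cut leaves of this cultivar are the whole subject. A defect on bean would change nothing in the practical.

My plan is as follows.

1. I will harvest both strains from cultures of the same age and use ungerminated conidia, so that neither gets a head start.
2. I will suspend them at 100,000 conidia/mL in Gamborg's B5 with 25 mM glucose, as the class does.
3. I will take leaves from five plants and apply at least three 20 µL droplets per strain and plant, alternating positions. I will do three independent runs.
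4. I will keep the leaves in the class's boxes and score them at the class's time, 48 hours.
5. I will subtract the droplet area from each infected area and divide by the parent's mean for that run. I will also count the droplets that produce lesions, since students need something to measure.
6. I will estimate the mutant/parent ratio with a confidence interval, accounting for run and plant.

If the interval lies between 0.8 and 1.2 and lesions form reliably, the strain will do. If it straddles a limit, I need more runs. My note to the teaching lab will say how the strain performs in their assay, which is all they need.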